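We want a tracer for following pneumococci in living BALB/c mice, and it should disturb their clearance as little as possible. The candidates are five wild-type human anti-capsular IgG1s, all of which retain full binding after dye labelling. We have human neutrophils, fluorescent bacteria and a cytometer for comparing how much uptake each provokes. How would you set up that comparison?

Damage from the dye is what most people would ask about, but binding survives your labelling.

You are selecting for the absence of an effect that needs outside assistance. Such an absence may hold only for the assistance offered in the test, so something quiet on the bench can be active in its eventual host.

For your tracers, that assistance includes complement. A wild-type anti-capsular IgG1 can seem nearly inactive in human serum but drive uptake in mouse serum and protect mice, probably through better use of their complement. Only one antibody family supports this, but a conventional human-serum screen could hand you a tracer that clears the bacteria you meant to watch.

Compare them in 2.5% BALB/c serum, which is sufficient with human neutrophils. Titrate the labelled antibodies twofold from 8 µg/mL, including no-antibody and irrelevant IgG1 wells. Repeat each candidate in the same serum heated at 56°C for 30 minutes, to reveal how much uptake needs complement. Take the least active in unheated mouse serum, then check at your imaging dose that bacteremia matches that of untreated mice.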